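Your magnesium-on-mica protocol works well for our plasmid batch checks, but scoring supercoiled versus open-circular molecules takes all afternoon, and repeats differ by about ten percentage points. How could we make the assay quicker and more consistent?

I'd move the routine percentage measurement to an agarose gel and keep AFM for batches that look odd. Run about 100 to 200 ng per lane on 0.8 to 1% agarose without dye, alongside nicked and linearised controls, then post-stain and quantify unsaturated bands. The forms take up dye differently, so calibrate with known mixtures. A dozen batches take about two hours, mostly hands off.

If it needs to stay an AFM assay, I'd make these changes in order:

1. Check your counts first. With 100 molecules near a 50:50 split, the standard error is five points, so ten-point differences can be sampling alone. Counting 400 gives a 95% interval of about plus or minus five points at worst.
2. Scan for classification. Fields of 2 to 3 µm at 512 pixels are a reasonable start. Adjust the DNA, starting around 0.5 to 1 ng/µl, to get 20 to 40 separate molecules per field, and queue scans at preset positions.
3. Fix the scoring rule. Relaxed circles can cross themselves once or twice, so set the cutoff using nicked and mostly supercoiled samples of the same plasmid. Exclude overlapping and edge molecules, and record ambiguous ones separately.
4. Automate the first pass. TopoStats or a Fiji macro can pick out molecules and measure compactness, leaving you the borderline cases. Validate it against a hand-scored set.
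5. Standardise deposition. Use one aliquoted buffer, freshly cleaved mica, and fixed incubation, rinsing and drying. Small supercoiled plasmids can lose most of their crossings on magnesium-treated mica and be scored as open circles, so if your controls overlap, try depositing with NiCl2, or on poly-L-ornithine or APS mica, all of which trap plectonemes better.

To find your main source of variation, score one image set twice blind, then compare duplicate depositions. Disagreement on the same images points to the rule, while differences between discs beyond counting error point to preparation. For high throughput or formal release testing, capillary gel electrophoresis or anion-exchange HPLC is worth the setup.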